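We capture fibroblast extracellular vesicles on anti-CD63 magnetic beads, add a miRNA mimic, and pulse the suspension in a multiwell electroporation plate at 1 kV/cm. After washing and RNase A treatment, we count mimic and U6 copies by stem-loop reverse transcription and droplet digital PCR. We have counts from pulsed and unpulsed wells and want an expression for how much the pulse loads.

Each mimic count has two sources. Pulsing puts an amount L inside vesicles, while a background B sticks to the beads, where duplex RNA partly survives washing and RNase A.

After division by U6, unpulsed wells give B and pulsed wells give roughly L + B. Their ratio is therefore

R ≈ (L + B)/B = 1 + L/B.

When B is large, the pulsed count overstates cargo and R approaches one despite real loading. Digital counting cannot separate these sources, and harsher cleanup removes little, so prevent B from forming.

Before adding mimic, incubate the vesicle-coated beads with 25 µg/mL poly(A) carrier RNA for 5 minutes at room temperature, and leave it in. Block pulsed and unpulsed wells alike, and confirm that unpulsed counts fall.

Then increase L. Compare 0, 1 and 3 kV/cm, since the highest field can load more. Set voltage to field times electrode gap, and test buffer alone for arcing.

These values have narrow support, so check that R rises with field in your plate. Use detergent plus nuclease to distinguish enclosed RNA from resistant aggregates.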